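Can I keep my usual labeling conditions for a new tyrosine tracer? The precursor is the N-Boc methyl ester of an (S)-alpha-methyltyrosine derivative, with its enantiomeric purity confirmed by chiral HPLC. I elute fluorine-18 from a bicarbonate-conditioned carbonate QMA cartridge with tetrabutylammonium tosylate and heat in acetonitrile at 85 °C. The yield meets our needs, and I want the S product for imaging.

Yes, keep your precursor and procedure. Racemization during heated labeling arises when base can remove a proton from the stereocenter. For an ordinary tyrosine Boc methyl ester, tosylate offers little protection, bicarbonate conditioning makes the eluate more basic, and an N-trityl tert-butyl ester is the better choice. Your compound, however, carries a methyl group in place of that alpha proton. It cannot enolize at the stereocenter, so its configuration should carry through from the precursor. Go ahead with labeling, deprotection, and your normal quality control.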